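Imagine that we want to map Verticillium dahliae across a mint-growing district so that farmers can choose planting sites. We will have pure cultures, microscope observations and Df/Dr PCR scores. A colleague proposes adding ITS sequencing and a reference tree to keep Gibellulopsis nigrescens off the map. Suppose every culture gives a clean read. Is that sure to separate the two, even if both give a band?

Place each sequence in the tree before you put its dot on the map. Yes, with pure cultures and clean reads, that separates these two genera.

Think about what happens if you skip it. G. nigrescens DNA can give the very 490 bp band you expect from V. dahliae. Your microscope and your gel can then agree while both mislead you, and a farmer avoids a field because of a wrong name. We know of this from one laboratory, and nobody knows why it happens. Different reagents or greater stringency might remove it, so carry a known G. nigrescens control to see what your own screen does.

The tree works because it uses the order of the bases, which a gel cannot show you. Amplify with ITS1 and ITS4, obtain Sanger reads, align them with trusted references and trim them to a common length. Root on G. nigrescens NR_149327. Resist copying the leading BLAST hit, which can say V. longisporum when you have V. dahliae.

So accept your colleague's proposal, and map only the confirmed isolates.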